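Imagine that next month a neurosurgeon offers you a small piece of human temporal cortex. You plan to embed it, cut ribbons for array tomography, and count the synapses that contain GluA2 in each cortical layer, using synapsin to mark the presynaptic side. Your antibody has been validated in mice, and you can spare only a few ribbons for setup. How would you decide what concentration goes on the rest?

Most people would dilute the antibody stepwise, watch the share of its puncta sitting beside synapsin, and stop when that share collapses. Surely an exhausted stain will sink into background and announce itself?

In mouse cortex, some validated glutamate receptor antibodies give no such announcement. From 1:25 to roughly 1:3000, the share merely wobbles, by 15 percentage points or so at most. Meanwhile, synapses detected per volume fall between about twofold and eightfold. Thin labeling probably lets real synapses slip through, but whatever the cause, the count changes. We can't take that pattern for granted in human tissue, so spend your spare ribbons finding out.

You need four, from the same layer. One gets your working dilution, one is fivefold weaker, one is twenty-five-fold weaker, and one gets no GluA2 antibody. Treat and image synapsin identically throughout.

Next, align and score them. A reasonable starting recipe for 70 nm sections turns each channel into a foreground probability from its own mean and standard deviation. Look for neighboring puncta within 0.6 by 0.6 micrometres, and cut the final probability map at 0.9. Write down two numbers per ribbon: the share, and synapses per cubic micrometre. Then slide the synapsin image a few micrometres and score again. That shows you what luck alone delivers.

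Now read your table. Does the share stay within about 15 points? Is it comfortably above luck? Is the ribbon without antibody nearly empty of detections? If any answer is no, titrate further and consider only stains that plainly beat both controls. If all are yes, let density choose, and this is the step I most want you to remember. Should density already drop at the first dilution, test a stronger stain too. Then look over the images, and commit your remaining ribbons to the weakest concentration that keeps the density up.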